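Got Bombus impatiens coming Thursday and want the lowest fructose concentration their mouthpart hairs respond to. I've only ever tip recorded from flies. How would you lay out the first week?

I'd target the galeal A-type hairs, find the range early, and then run one fixed protocol. Expect a threshold in the millimolar to low tens of millimolar range.

1. Before Thursday, make 0.1, 0.3, 1, 3, 10, 30 and 100 mM fructose in 1 mM KCl, plus a matching blank. Check that this conducts on your fly rig.
2. On Thursday, let the colony settle with syrup and pollen. Collect workers under red light.
3. On Friday, practise on two or three. Starve for about two hours, chill until still, harness, and immobilize the galea with wax, keeping the hairs clean. Insert the reference near its base and start with roughly 20 µm pipette tips.
4. On Monday, map hairs with blanks and 100 mM, then try the series. Choose three or four identifiable positions that are quiet in the blank and use them in every bee. Water spikes can look like sugar spikes and fade as sugar rises, so subtraction won't remove them. In B. terrestris the three hairs nearest the tip tend to be quieter than the next three, but check all six, since impatiens may differ.
5. From Tuesday to Thursday, record eight to ten bees. Use ascending two-second contacts three minutes apart, with blanks before, midway and after rinsing at the end. Refresh the tip just before contact, since evaporation concentrates it.

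Count first-second spikes, skipping the contact artefact. Interpolate where each bee exceeds its blank by a preset margin, say five spikes, and report the geometric mean with its confidence interval. Bursting at high sugar concentrations is normal in bumblebees.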